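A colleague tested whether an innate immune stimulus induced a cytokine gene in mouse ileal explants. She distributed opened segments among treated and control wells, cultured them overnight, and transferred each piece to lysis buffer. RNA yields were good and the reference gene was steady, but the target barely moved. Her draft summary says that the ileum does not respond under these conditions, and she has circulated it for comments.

Repeat the experiment and extract the material in the medium as its own RNA sample. Ileum sheds villi during overnight culture, and those villi may account for all measurable induction. Her samples consisted of what remained, which would give good yields and steady reference values either way. The draft can only claim that she detected no change in the residual tissue.

She should harvest on ice, gather the medium with a wide-bore tip, and add cold PBS rinses of both tissue and well. About 500 × g for five minutes at 4 °C is a reasonable first spin, though she should verify by microscopy that it brings down the villi. The pellet needs immediate lysis, apart from the segment, whose RNA could swamp the signal.

Her allocation also needs attention. Villi can react more strongly when their segment bears a Peyer's patch, so each treated piece needs a control of matching patch status from the same mouse.

She can then compute 2^−ΔΔCq per mouse for each fraction and segment type. If none changes, earlier sampling and a check of stimulus activity come next.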